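In W303 budding yeast washed after three hours in the microtubule poison nocodazole, cyclin B (Clb2) degradation often begins while the checkpoint protein Mad2 is still concentrated in foci, the usual sign of unattached chromosomes. With 15 µg/ml nocodazole in raffinose/galactose medium at 30 °C, over half the cells that fully degrade Clb2 score this way. Reading Clb2 loss as proof of reattachment therefore counts these cells as recovered, when it shows only that APC/C, the enzyme triggering Clb2 destruction, is active.

The likely explanation is slippage, meaning escape from arrest before attachment is complete, although lingering or unrelated Mad2 spots could inflate the count. Whether washout itself promotes slippage isn't established.

To check your protocol, proceed as follows.

1. Film synchronized cells carrying Mad2-GFP and Clb2-mCherry from G1 through washout and division, alongside drug-free cells. A workable Mad2 stack has 11 planes, 0.3 µm apart.
2. Smooth each cell's background-subtracted Clb2 signal and find where its sustained decline starts. Count arrested and partially degrading cells separately.
3. Deconvolve and maximum-project the Mad2 stacks, apply a Laplacian-of-Gaussian spot filter, and take each cell's maximum in every frame.
4. Score Mad2 as localized if this value at degradation onset exceeds 1.1 times its maximum during the first 20 minutes, in G1. Repeat with nearby thresholds and frames.

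If drug-free cells also score positive, or small scoring changes reverse the result, recalibrate or add a marker for kinetochores, the chromosomes' attachment sites. If foci appear during arrest but clear before onset, Clb2 is a fair proxy for recovery in your protocol. If foci commonly persist at onset only in treated cells, classify cells individually and follow a fluorescently marked chromosome to measure missegregation.

To reduce missegregation, express extra Mad2 from one GAL1-driven copy, adding 2% galactose to raffinose-grown cells an hour before G1 release. This masks Mad2-GFP foci, so score segregation instead. Alternatively, use the APC-A mutant, which weakens APC/C binding to its activator Cdc20, but can leave around 40% of cells with undivided nuclei. Both delay mitotic exit, and neither is known to eliminate errors.

Clb2 degradation with Mad2 foci also occurs in continuous nocodazole, including in glucose medium, so confirm arrest during long treatments. The washout result isn't established for other strains, media, arrest lengths, spindle poisons or species, so run an equivalent check there before assuming recovery. If you only need the timing of APC/C activation, use Clb2 alone. If your conclusion depends on checkpoint satisfaction, score Mad2 in the same cells.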